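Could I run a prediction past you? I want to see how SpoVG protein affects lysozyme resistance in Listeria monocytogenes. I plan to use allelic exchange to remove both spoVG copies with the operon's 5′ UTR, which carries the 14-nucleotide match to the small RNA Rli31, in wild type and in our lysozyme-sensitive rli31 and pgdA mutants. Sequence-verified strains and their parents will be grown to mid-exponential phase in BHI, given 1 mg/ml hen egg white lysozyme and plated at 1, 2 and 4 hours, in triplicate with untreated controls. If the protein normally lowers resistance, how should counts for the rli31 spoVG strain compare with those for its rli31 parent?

The deletion removes more than the protein, so I'll begin with what else goes. Losing the 5′ UTR removes a possible binding site for Rli31, which could free the small RNA to act elsewhere. That might matter in the wild-type or pgdA background. In the comparison you're asking about, however, neither strain has Rli31, so there is no pairing to lose. The UTR would need a separate function, strong enough to alter survival independently of the genes it precedes, and nothing here suggests one.

Next I'll consider what the lysozyme and handling do. Lysozyme is strongly cationic, so besides cutting peptidoglycan it can disturb membranes and clump cells. Membrane damage is part of the resistance being measured, while clumping, or altered chaining in the mutant, could distort colony counts. I'd expect that to be a few-fold at most, whereas 1 mg/ml should reduce a sensitive strain by roughly orders of magnitude over four hours. BHI supports the growth and wall turnover of both strains alike, and the untreated controls will reveal any underlying difference in growth or plating.

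Some lysozyme will also travel to the plates and could continue killing the sensitive parent. But serial dilution and diffusion into the agar cut its concentration sharply, so I'd expect this to matter only for nearly undiluted samples, and it would not reverse the ranking.

If SpoVG normally lowers resistance, I expect the rli31 spoVG strain to give higher counts than its rli31 parent after lysozyme treatment, with the gap probably widening from one to four hours and survival moving towards the wild-type level. Untreated counts should be broadly similar. The rescue need not be complete, but it would be reasonable to attribute it to loss of SpoVG acting independently of Rli31.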